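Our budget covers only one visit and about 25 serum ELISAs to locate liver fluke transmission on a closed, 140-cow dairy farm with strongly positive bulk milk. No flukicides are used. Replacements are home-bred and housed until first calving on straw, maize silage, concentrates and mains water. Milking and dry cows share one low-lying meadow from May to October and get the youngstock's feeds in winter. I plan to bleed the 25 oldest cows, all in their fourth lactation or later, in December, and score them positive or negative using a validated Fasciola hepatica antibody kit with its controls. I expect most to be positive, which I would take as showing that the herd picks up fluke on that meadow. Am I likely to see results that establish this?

Let's see, with strongly positive bulk milk and no flukicides, cows with several grazing seasons behind them should mostly be positive. December suits that too, since antibodies appear within about a month of infection, so even October's exposure should register.

What gives me pause is that these are the oldest animals. Flukes can survive a year or two in cattle, and antibodies can outlast them, so a positive doesn't tell us when a cow was infected. Could she have brought it from somewhere else? The herd is closed and she was born here, so another farm is out. Heifer grazing would be my next suspect, but yours stay indoors until calving. A separate dry-cow paddock would spoil the argument as well, except that your dry cows share the same meadow. So however old the infection is, she has only ever grazed one place.

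Could it come in indoors, then? The cysts get onto vegetation or into water from mud snails. Fresh-cut grass or hay from wet ground could carry them, but you're feeding straw, maize silage and concentrates, none of which is a credible source for widespread infection. Nor is the youngstock's mains water. An occasional infection before birth wouldn't explain most cows being positive years later, and colostral antibodies are long gone.

I did wonder about spending some tests on housed heifers for comparison. But they differ in age as well as grazing, and their negatives would mostly confirm what their diet already tells us. As for the assay, a validated kit might give the odd false positive, but hardly a majority of 25. Choosing old cows could distort a prevalence estimate, though you aren't making one, and you aren't claiming that infection happened this particular summer either.

So yes, I'd expect mostly positives, and with that management history they would establish beyond reasonable doubt that the herd picks up fluke on the meadow. Go ahead and bleed those 25 in December.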